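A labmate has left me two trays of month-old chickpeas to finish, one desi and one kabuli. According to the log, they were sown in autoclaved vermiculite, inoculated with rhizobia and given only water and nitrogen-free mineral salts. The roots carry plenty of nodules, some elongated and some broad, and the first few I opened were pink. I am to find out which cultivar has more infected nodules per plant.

The log lists only rhizobia, water and minerals, so these roots have had no added cytokinin. That matters because chickpeas given a cytokinin such as benzylaminopurine can form pink pseudonodules without rhizobia, and I would then have to look for infected cells in stained sections. Here that cause is absent, and a broad shape alone gives me no reason to distrust the colour. I will halve the nodules as usual, count the pink ones on each plant, note the others separately and compare the cultivars.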